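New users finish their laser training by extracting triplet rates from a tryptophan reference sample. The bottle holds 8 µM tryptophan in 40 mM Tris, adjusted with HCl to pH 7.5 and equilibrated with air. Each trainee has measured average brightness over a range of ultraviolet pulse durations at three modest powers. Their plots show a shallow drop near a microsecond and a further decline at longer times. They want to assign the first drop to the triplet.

1. Accept the assignment. A competing microsecond brightening masks the triplet when tryptophan is in unbuffered acid, but this sample is well buffered at pH 7.5.

2. Run the usual global fit, including a radical and a slower dark state to account for the later decline. The triplet has amplitude b/(b + kt) and relaxes at b + kt, where b is its power-dependent build-up rate and kt is its decay rate.

3. Compare kt with roughly 0.74 µs⁻¹ as a routine check, because that is the expected value in neutral, air-saturated solution.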